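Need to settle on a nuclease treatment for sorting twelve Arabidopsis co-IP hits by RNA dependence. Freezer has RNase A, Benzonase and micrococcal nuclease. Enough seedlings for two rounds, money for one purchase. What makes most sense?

Use RNase A plus Benzonase, which covers the poly(A) that RNase A misses, and buy RNase inhibitor for the untreated controls.

- In round one, split one extract containing 2 mM MgCl2 and no EDTA. Give half 50 µg/mL RNase A plus 100 U/mL Benzonase, and half inhibitor. Incubate both for 20 minutes at room temperature, spin, then IP.
- In round two, replicate, adding an RNase A-only arm if any hits are nuclear or plastid, since Benzonase also removes DNA bridges. If hits persisted, add pairs with and without 100 µg/mL RNase A at 450 and 600 mM NaCl, which inhibits Benzonase but may expose RNA in compact mRNPs. Loss with salt alone says nothing about RNA.

Micrococcal nuclease is only preferable if you need to stop digestion with EGTA. Confirm RNA loss on a gel and check inputs after spinning, because proteins precipitated by digestion can look RNA-dependent. Ribosomal hits may persist because their RNA is shielded.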